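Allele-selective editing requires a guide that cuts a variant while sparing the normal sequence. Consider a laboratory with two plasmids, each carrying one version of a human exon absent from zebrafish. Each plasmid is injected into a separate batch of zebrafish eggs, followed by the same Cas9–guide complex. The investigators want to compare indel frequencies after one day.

Most people would lyse the embryos whole and sequence a PCR product. However, plasmid remaining in the cytoplasm probably escapes editing and dilutes the signal. Modest cutting of the normal allele could disappear altogether, falsely suggesting selectivity. Washing cannot remove DNA inside cells.

The remedy is to extract DNA from nuclei. Give both batches about 3 fmol of ribonucleoprotein, double the genomic dose. At 24 hours, homogenize 20 dechorionated, washed embryos in cold buffer and pellet at 10,000 × g for 8 minutes. Save the supernatant. Suspend the pellet in 200 µL of buffer, layer 200 µL of 1 M sucrose in PBS beneath it, and centrifuge at 5,000 × g for 8 minutes at 4°C. After a second sucrose spin, lyse the pellet, amplify from the backbone and analyze the traces with TIDE.

The results are relative activities, and an undetectable signal does not prove zero cutting. Support for this approach is limited and the dilution is unquantified, so sequence the saved supernatant to see whether isolation enriched edited copies.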